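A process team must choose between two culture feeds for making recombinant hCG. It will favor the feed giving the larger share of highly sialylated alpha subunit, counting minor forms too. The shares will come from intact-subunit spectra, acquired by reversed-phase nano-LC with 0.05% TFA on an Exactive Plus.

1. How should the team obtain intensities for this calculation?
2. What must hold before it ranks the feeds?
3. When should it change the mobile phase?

1. Most would integrate ordinary scans, but TFA adducts split those signals, and in-source dissociation may not help. Start with 10 eV All Ion Fragmentation (AIF), which lowers abundant alpha forms' adduct-to-parent ratios about tenfold.

2. Acquisition must not strip sialic acids, and AIF's safety here is unproven. Compare both modes against no dissociation on one sample, with column and source fixed. Use whichever helps most without shifting proportions.

3. Change it if adducts still interfere and resolution can be spared. Halving or blending TFA leaves them, so keep AIF and substitute 0.05% difluoroacetic acid entirely.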